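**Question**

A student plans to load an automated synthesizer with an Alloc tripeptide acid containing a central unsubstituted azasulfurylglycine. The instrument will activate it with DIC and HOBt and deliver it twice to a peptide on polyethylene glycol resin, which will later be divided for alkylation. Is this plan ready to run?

**Model answer**

The plan assumes that an unusual molecule will undergo no unplanned change under reactive conditions. Other susceptible bonds may respond, replacing it with something related. In protein crystals, for example, a ligand's oxygen can migrate, probably because of the X-rays used to observe it.

Here activation is the threat. Such fragments can attach mainly their N-terminal residue, probably after the sulfonyl-bound hydrazide nitrogen loses its proton. Double coupling cannot rescue those blocked chains. For this resin and instrument, that is a suspicion, which LC-MS of a cleaved pilot sample would settle.

The student should mask that nitrogen on the Alloc tripeptide tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate, then free the acid with TFA. Coupling should now give intact chains, to be capped, treated with piperidine and alkylated.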